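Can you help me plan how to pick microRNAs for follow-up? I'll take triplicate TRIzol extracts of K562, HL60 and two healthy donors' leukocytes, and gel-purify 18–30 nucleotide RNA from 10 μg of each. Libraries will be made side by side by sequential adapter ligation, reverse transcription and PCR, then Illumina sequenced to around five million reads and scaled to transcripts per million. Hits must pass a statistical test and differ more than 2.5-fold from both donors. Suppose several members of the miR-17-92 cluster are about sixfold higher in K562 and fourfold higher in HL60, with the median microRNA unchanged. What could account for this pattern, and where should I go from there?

Small RNA sequencing reports each microRNA's share of a library. Ligation and PCR favour some sequences, but those preferences are largely the same in libraries made side by side, so they mostly cancel when you compare one microRNA across samples. Scaling per million can also inflate everything else when a dominant species disappears, but that would shift the median, and yours is unchanged. Five million reads is ample for these abundant microRNAs.

Your pattern therefore points to real enrichment of miR-17-92 in both lines. Its members are cut from one primary transcript, so a coordinated rise most simply reflects increased transcription or gene dosage. MYC and E2F activate the cluster, HL60 has amplified MYC, and BCR-ABL signalling supports MYC in K562. Extra copies of the MIR17HG locus at 13q31 could also contribute. This fits immature, dividing cells compared with mature, mostly resting leukocytes, and comparison with normal CD34-positive progenitors would show how much is specific to leukaemia.

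I would put the cluster at the top of your list. Confirm miR-17, miR-19a, miR-20a and miR-92a by RT-qPCR in fresh cultures and additional donors, using stable reference RNAs. Then measure the primary transcript and locus copy number, and see whether MYC knockdown, or imatinib in K562, lowers expression. Finally, inhibit each seed family and measure growth, apoptosis and recovery of targets such as BIM, PTEN and p21.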